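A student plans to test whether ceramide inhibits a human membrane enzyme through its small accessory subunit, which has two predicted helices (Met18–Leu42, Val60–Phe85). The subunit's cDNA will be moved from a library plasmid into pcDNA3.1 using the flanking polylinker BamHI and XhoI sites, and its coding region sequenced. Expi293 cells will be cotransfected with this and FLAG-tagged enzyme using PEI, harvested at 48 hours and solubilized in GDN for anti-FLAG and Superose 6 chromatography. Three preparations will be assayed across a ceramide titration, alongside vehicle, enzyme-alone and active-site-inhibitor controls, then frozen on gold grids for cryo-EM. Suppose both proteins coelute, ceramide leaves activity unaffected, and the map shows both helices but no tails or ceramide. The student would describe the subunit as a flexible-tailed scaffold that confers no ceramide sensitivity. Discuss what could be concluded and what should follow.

A tail missing from a map may be mobile, or it may be missing from the protein, so we should trace what the cells were actually given. Cutting at flanking polylinker sites transfers the cDNA together with any leader and leftover linker, and all of that becomes mRNA. Sequencing only the coding region does not tell us what the ribosome meets first. An upstream, out-of-frame ATG could divert ribosomes past the intended start, or a weak start context could let them scan through it.

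Ordinarily we might just get poor expression, but here Met18 offers another start, right at the beginning of the first helix. Initiation there would give a subunit lacking seventeen residues while retaining both helices. It could plausibly insert, assemble and coelute, and a loss of roughly two kilodaltons could pass unnoticed. If that tail senses ceramide, we would get exactly the proposed result. Proteolysis could do the same, and the FLAG tag reports only on the enzyme.

We should also consider GDN, whose micelles can dilute ceramide and strip away cooperating lipids. A titration helps, but the active-site inhibitor shows only that the enzyme can be inhibited, not that ceramide reaches it. Freezing could disorder a tail, although that would not explain the activity result. PEI should be largely gone after purification, and the vehicle control covers solvent effects.

For now, we can conclude only that the purified complex shows no ceramide response in this assay. I see a substantial, though unproven, risk that the scaffold description is an artifact, so we should withhold it and make two additions. First, we should establish the purified subunit's ends by intact mass spectrometry and, if it is truncated, rebuild it with a clean, sequenced leader and strong Kozak context. Second, we should repeat the titration with verified full-length complex in proteoliposomes containing ceramide. Continued insensitivity would then be reasonably persuasive, and the unseen tails could fairly be called flexible.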